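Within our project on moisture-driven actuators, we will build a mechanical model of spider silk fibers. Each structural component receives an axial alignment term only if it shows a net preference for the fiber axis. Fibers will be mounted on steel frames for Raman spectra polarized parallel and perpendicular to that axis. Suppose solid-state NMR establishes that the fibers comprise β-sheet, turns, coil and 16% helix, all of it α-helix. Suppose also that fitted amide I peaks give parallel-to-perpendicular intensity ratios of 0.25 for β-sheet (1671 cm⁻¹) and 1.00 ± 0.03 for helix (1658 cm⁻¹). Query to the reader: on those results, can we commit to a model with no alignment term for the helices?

A ratio of one is what randomly oriented helices would give, but it is also what scrambled polarization would give, so I should ask what the setup contributes. The fiber is curved and birefringent and could mix the polarizations. Yet the β-sheet peak travels through the same fiber and optics and shows a fourfold contrast, in the direction expected for carbonyls lying across axial strands. The measurement clearly detects orientation.

The steel frames contribute no amide band. They could hold the silk under tension, but stretching should increase axial alignment, so it is an unlikely explanation for finding none. Absorbed water has a bending mode near 1640 cm⁻¹, though it scatters too weakly to dominate the protein signal.

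Could the helix itself hide its alignment? That would be a concern if its carbonyls were steeply tilted, as in an extended threefold helix. Here NMR establishes that it is all α-helix, whose carbonyls run nearly along the helix axis. Axial alignment should therefore push the ratio well above one. A special distribution of tilts could mimic randomness, but would offer little net axial preference, which is the model's criterion.

The 1658 cm⁻¹ label could also cover some intensity from neighboring components. Coil would dilute any anisotropy, but even if half the peak were isotropic coil, the helix ratio would still lie within roughly 0.06 of one. Leakage from β-sheet could offset a parallel excess, although it would have to cancel it almost exactly, and nothing in the stated fits suggests that coincidence. At 16%, the helix is also abundant enough to contribute a real peak.

Yes, I would commit to a model with no axial alignment term for the helices, while keeping one for the β-sheet. Given the α-helix assignment and the strong polarization contrast within the same spectra, I am fairly confident that these helices have no meaningful net preference for the fiber axis.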